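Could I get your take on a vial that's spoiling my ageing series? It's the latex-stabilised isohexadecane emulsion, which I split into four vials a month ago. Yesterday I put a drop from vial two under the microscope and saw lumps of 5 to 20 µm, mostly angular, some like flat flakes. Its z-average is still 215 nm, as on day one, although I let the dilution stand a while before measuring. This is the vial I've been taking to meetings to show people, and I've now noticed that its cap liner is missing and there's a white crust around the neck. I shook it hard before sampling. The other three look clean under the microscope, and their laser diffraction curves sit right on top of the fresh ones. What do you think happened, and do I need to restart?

Those lumps are almost certainly dried crust that you shook in, and you needn't restart. Without a liner, emulsion splashed around the neck dried into latex flakes. Coalesced droplets would usually be rounded. The unchanged 215 nm suggests the remaining droplets are fine, although DLS probably missed the flakes because they settled out.

- To confirm, put a little crust in water under the microscope and look for the same shapes.
- Retire vial two and record why. Evaporation may have changed its composition, which filtering won't fix.
- Continue with the other three, checking their liners and storing them upright. Weigh them after each sampling and before the next to catch leaks.

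With a new cap, vial two can remain your meeting sample.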